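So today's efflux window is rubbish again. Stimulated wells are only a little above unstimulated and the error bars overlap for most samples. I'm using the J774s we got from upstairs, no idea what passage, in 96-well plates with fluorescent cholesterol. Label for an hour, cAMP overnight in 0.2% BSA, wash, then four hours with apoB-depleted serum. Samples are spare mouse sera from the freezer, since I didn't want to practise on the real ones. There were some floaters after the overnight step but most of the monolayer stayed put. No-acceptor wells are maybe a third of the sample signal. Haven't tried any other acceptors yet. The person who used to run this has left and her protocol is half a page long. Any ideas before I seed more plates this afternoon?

My best bet is the acceptor. ApoB-depleted mouse serum drives mostly ABCA1-independent efflux, so even with good J774s, cAMP may add only about a tenth of the total, easily lost in well scatter. The size may differ with your fluorescent label, and old freezer samples may make it worse. Seed just one test plate today, with and without cAMP, comparing no acceptor, apoA-I at 10 to 20 µg/mL, and pooled mouse serum at 0.5, 1 and 2%. Use four to six replicates. Fresh apoB-depleted human serum will do if you have no apoA-I.

If apoA-I gives a clear increase, ideally twofold or more after background subtraction, the cells are fine. Choose the serum dose with the best window, but expect it to stay small, and use the scatter to decide how many wells your real samples need.

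If apoA-I is flat too, suspect the cAMP or the cells. Include fresh 0.3 mM 8-CPT-cAMP for 16 to 18 hours alongside your current stock on the same plate. If neither works, get a low-passage vial and test for mycoplasma.

Your background is also highish, and floaters could explain both that and the scatter. Seed about 50,000 to 70,000 cells per well, wash gently with warm medium, and spin the collected medium before reading it in a fresh plate. Calculate efflux as a percentage of each well's medium plus lysate signal, and subtract separate no-acceptor values for stimulated and unstimulated cells.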